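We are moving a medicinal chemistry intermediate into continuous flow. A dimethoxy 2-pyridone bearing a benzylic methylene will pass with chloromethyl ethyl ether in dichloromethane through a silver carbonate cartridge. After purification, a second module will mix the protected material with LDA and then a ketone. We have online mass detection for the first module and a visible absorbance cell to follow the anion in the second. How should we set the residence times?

Settle the protection chemistry first, because both detectors could report success while you make no adduct. Silver carbonate can direct this particular alkylation completely to nitrogen, and dichloromethane also tends to favour that site. The resulting isomer has the right mass and can form a strongly coloured anion that does not add to your ketone.

Remove the cartridge and establish a batch reference. Use 0.3 M substrate in dry DMF, adding 2 equivalents of DIPEA before 3 equivalents of the chloromethyl ether, contained as a volatile carcinogen. Allow about 3 hours at room temperature, quench with water and extract with ethyl acetate. Look for a severalfold excess of O-ether by NMR, then purify on silica.

Assign it offline by its methylene carbon near 91 ppm, as opposed to 71–78 ppm for N-attachment. Support for this solvent effect is limited, so remeasure the ratio in flow and tune polarity first.

Only then shorten residence times, judging the first module by O-ether output and the second by alcohol in quenched samples.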